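A system described as blocked often remains active enough to spoil its use as a zero.

In cultured cells, a receptor inhibitor can abolish signalling from the growth factor BMP yet only partly stop TGF-β from activating the same downstream proteins. Possibly the inhibited receptor still presents them to a neighbour. Relying on the drug can understate that branch's importance.

In bacteria, a tetracycline-controlled switch that shuts properly in E. coli can be nearly fully on in uninduced Pseudomonas putida, perhaps for want of repressor. Adding inducer then seems to do little. The mechanisms differ, but both blocks are trusted because they worked somewhere else.

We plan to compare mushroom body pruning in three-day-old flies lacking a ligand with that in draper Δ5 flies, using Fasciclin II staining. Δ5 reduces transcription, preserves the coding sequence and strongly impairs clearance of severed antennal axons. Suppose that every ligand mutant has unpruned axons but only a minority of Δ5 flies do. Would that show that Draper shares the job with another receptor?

The antennal phenotype offers the same false assurance as the BMP response or the switch's behaviour in E. coli. Draper protein persists in Δ5, and too little for one task can be enough for another. Normal pruning would thus be credited to a second receptor while Draper was still present. In fact, a coding null disrupts pruning with complete penetrance, although Δ5 leaves most mushroom bodies normal.

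The supposed result would not establish redundancy, and a verified protein null must come first. An allele has no dose to adjust, so replace it with one that disrupts all isoforms. Confirm protein loss in pupal brains, since a frameshift can spare a shorter product. Score both alleles, the ligand null and wild type together, then confirm with a second marker and rescue. If the nulls match, no additional receptor is needed to explain the original difference.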